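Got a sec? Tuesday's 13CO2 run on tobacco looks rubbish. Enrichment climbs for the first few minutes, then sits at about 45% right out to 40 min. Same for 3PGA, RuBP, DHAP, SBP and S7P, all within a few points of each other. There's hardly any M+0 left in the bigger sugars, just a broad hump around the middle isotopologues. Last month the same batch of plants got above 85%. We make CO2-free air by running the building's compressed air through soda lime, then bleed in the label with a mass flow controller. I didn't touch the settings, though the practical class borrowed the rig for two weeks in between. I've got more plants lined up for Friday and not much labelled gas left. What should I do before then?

Change the soda lime, which the class has probably exhausted. A shared plateau with a hump in the middle and almost no M+0 means the pools are turning over well but being fed roughly half-labelled CO2. Inactive pools would leave plenty of M+0. If you add about 400 ppm of label to unscrubbed air, you'd expect close to the 45% you got.

Before changing anything, turn the label off and measure CO2 with an IRGA at your normal flow, first straight after the scrubber, then at the inlet and outlet of the empty chamber. All three should be below about 5 ppm, and the test costs no label. Hundreds of ppm after the scrubber means spent, dry or channelled soda lime, or a bypass left open. Repack with fresh material whatever the indicator colour says. Compressed air is very dry and soda lime needs moisture, so humidify upstream, and add a second column if you can.

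If CO2 only appears further along, look for a swapped tube, loose fitting or damaged gasket, especially on the suction side of any pump, and run the chamber at slight overpressure. If it's zero throughout, check that the right label cylinder is connected and nobody has teed ordinary CO2 into that line. Should the scrubber still not cope, use a cylinder of CO2-free air on Friday.

Once the blank is clean, check the flows and rehearse with ordinary CO2, since most IRGAs badly under-read 13CO2 and you could overdose by trusting the display. Purge the label line afterwards. If gas and instrument time allow, label one leaf for ten minutes, by which time 3PGA should be well past 45% and near last month's curve. Repeat the zero check on Friday morning.

Don't pool Tuesday's kinetics or pool sizes with the others, as those leaves probably saw about twice the intended CO2.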